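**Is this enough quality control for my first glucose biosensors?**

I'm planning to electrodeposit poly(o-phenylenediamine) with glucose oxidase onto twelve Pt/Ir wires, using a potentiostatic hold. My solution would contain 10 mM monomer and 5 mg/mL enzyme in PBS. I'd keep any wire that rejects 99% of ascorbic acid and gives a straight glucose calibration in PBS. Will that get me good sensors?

**Best answer:** Raise the monomer to 300 mM for half of those wires, leaving everything else alone. Expect your 10 mM recipe to give roughly one-fiftieth of the glucose sensitivity. Both recipes reject over 99% of ascorbic acid, and a shallow calibration can still be straight, so your checks could pass a sensor with at least 50 times more interference relative to its signal.

Fifteen minutes at +0.7 V against saturated calomel works for deposition. Afterward, fit each wire's glucose slope. Then divide its response to 1 mM ascorbic acid by its response to 1 mM glucose. You want a large slope and a small ratio.

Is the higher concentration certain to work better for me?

No. Results differ between labs, and the reverse trend has been reported with flow-injection measurement. The cause isn't settled either. That is why you make both sets and see which way it goes on your bench. If the 300 mM wires clearly win on slope and ratio, make that your recipe. If they don't, carry on with 10 mM.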